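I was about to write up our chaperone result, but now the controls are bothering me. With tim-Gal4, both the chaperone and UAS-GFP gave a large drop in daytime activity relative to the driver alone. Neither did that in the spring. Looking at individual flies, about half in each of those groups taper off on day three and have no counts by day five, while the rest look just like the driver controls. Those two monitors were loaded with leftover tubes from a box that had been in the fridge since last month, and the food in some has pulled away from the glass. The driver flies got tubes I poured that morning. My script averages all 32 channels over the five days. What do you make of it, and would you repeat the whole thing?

It looks like those flies died on dried-out food, and your script is averaging their zeros in as low activity. The shrunken food, the decline from day three and the same effect with GFP all fit. I wouldn't write this up as a chaperone phenotype.

You can confirm it today:

- Match the silent channels to their tubes, if you still have them, and look for dead flies and shrunken food.
- Reanalyze with one exclusion rule for all groups, such as no counts in the final 24 hours. Remove those flies entirely, since they slow down before dying.
- Compare all flies over days one and two. I expect the difference to largely vanish in both analyses.

Yes, I'd repeat this run once if you want to report it, because tube age is confounded with genotype and the survivors are a selected group. Use one fresh batch of food for everyone, such as 5% sucrose with 2% agar, seal the food ends well, and spread all three genotypes across the monitors. Add the dead-fly filter to your script and report deaths per group.

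If flies still die on fresh food in both UAS groups, look into expression toxicity, although the spring run argues against it. Most likely you'll reproduce the spring result, with no effect of the chaperone on daytime activity.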